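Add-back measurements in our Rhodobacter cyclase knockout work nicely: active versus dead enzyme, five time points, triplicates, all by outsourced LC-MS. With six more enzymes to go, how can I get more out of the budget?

I'd cut the time course first and keep the triplicates. Repeating the full design for six enzymes would take 180 samples. Use your existing data to choose one time where the difference is large and reproducible, ideally near the plateau. Six active enzymes, one shared empty-vector control, your existing dead control and your proven enzyme as a reference then come to 27 samples.

- Harvest the full time course anyway, including empty vector and each matched dead mutant, and keep the extracts at minus 80 °C. Collection is cheap, and you can submit more without repeating the experiment.
- Take the shared baseline from the knockout carrying empty vector, grown and induced identically. A dead cyclase can suppress any remaining c-di-GMP, making an enzyme that adds nothing look positive. This doesn't happen in every strain, so check your dead control against empty vector in the first batch.
- Submit matched mutants for the enzymes you'll make claims about, especially weak positives and GGDEF-EAL hybrids, to show that the rise needs catalysis. Doing that for all six still brings the total to only 45.
- For an apparent negative, check expression and send one late sample before buying a whole series. The enzyme may simply be slow or lack its activating signal.
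- Where the shape of the curve matters, pool equal amounts of the three replicates at each extra time point. Keep some of each extract, because pooling loses the error estimate.
- Send samples in as few batches as possible, and ask about setup fees, volume pricing and discounts for injection-ready extracts. Include aliquots of one reference extract in every shipment, and keep the internal standard and biomass normalization the same.

If kinetics are the main question, use three times (early, rising and plateau) for the active enzymes and empty vector, with dead controls at the last only. If many more enzymes or conditions are coming, a fluorescent reporter calibrated against your LC-MS results could pay off, although Rhodobacter pigments add background and GFP needs oxygen to mature. For just six, setting it up would probably cost more than it saves.

Hold back about a quarter of the budget for full curves on the one or two most interesting enzymes.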